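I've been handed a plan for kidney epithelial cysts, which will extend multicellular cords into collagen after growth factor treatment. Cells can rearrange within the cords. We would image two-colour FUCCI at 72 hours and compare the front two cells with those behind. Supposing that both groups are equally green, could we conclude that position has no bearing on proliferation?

That conclusion would rest on no difference in a category with two sorts of member. If the sorts lean opposite ways, adding them removes the evidence. I remember this from mouse choice tasks: attentive animals tend to switch after errors, inattentive ones persist, and analysing all trials together conceals the switching.

My two sorts are S and G2, both green. Extra replication behind and extra G2 in front could give a tie, and I would write off two real gradients.

In tumour strands, cells can make their DNA toward the base and work forward in G2, so that leaders divide most often with the lowest EdU signal. Even there the findings are mixed, so in kidney cords I can only suspect it.

To find out, I'll score EdU and G2 (cytoplasmic cyclin B1, no phospho-histone H3) by rank and calculate G2/S. I'll use pulses from 15 to 120 minutes, fixing straight away. If cells drift, the ratio should climb tipward, and EdU-negative G2 cells, being older, should sit ahead of positive ones. I'll confirm by following about a hundred tracks backward from division, measuring signed velocity relative to the tip.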